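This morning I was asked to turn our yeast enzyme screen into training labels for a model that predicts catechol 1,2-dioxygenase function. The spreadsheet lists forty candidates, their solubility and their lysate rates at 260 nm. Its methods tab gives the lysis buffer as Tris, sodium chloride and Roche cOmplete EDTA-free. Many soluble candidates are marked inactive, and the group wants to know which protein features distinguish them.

I cannot trust those negatives yet. That protease inhibitor cocktail can nearly erase yeast catechol dioxygenase activity, so my model might learn inhibitor sensitivity instead of function. With evidence from only one enzyme, I need a direct check. I will have fresh pellets split, lysed with and without cocktail, and assayed promptly without freezing. We will also add it back to clean lysate at the original dose and exposure time. Candidates that gain activity without it and lose activity on its return get functional labels. Untested negatives stay out of training.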